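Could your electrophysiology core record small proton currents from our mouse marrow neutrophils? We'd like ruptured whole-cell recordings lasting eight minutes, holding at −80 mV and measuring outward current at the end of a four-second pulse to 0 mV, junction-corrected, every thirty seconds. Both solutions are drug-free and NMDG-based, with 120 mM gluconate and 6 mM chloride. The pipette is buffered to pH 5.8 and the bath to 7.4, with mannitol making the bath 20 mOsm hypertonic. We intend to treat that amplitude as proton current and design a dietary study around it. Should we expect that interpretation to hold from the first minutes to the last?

Should proton channels open under these conditions? Yes. A gradient of 1.6 pH units puts proton reversal near −93 mV. I expect Hv1 to start opening around −40 mV. It should be shut at the holding potential and carry outward current at 0 mV.

What else could change between the first minute and the eighth? My main suspect is the swelling-activated anion current. Neutrophils have it, and it can grow during whole-cell dialysis. Gluconate permeates that channel somewhat, so low chloride alone would not reassure me. But your hypertonic bath works against swelling. More decisively, chloride and gluconate are matched across the membrane. Their current should reverse at a corrected 0 mV, exactly where you measure. Does the pH difference spoil that symmetry? Barely, since gluconate is about 99 percent ionised even at pH 5.8.

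Could a worsening seal add current? That leak also reverses near zero, so it should add little. Potassium and sodium currents lack their carriers in NMDG. What about the oxidase's electron current? It needs an active enzyme and NADPH, and you are dialysing unstimulated cells with no stated NADPH supply.

Could the proton current itself drift? Somewhat. The cytosol takes a short while to reach pipette pH, and long pulses can deplete protons. But these cells are tiny and exchange quickly with the pipette. Your currents are small, the solution is buffered, and there are twenty-six seconds for recovery. Four seconds may not reach steady state, but a fixed pulse length still gives a comparable measure. These effects could alter the amplitude a little without changing which ion carries it.

So yes, I expect the interpretation to hold across the eight minutes, after the usual settling following break-in. I am fairly confident of that. These are feasible recordings, and I would go ahead with the protocol as written for the dietary study.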